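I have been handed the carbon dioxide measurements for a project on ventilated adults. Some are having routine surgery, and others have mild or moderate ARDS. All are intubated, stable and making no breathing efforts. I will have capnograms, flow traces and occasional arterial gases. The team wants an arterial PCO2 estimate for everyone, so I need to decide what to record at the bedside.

The gap between arterial and end-tidal CO2 depends on how the breath is delivered. It is ordinarily around 6 mm Hg under anaesthesia and 11 in ARDS, yet a long hold and a long exhalation erase it on average. If I treated it as fixed dead space, I could underpredict that exhalation by 5 or more in ARDS.

So, once I know the patient can tolerate a pause, I will note the usual reading and set a 4-second expiration (rate 10, inspiration to expiration 1:2), leaving oxygen alone. Then I will hold end-inspiration for 10 seconds. I cannot skip this, since longer expiration alone seems to do only part of the job. My estimate is the PCO2 ending the first exhalation, provided there is a plateau and no effort. Afterwards I will restore the settings.

I expect an overshoot of 1–2 mm Hg, with a standard deviation around 3. Support for this is limited, so I will time the gases just before holds and calculate the mean difference ±1.96 standard deviations, allowing for repeats within patients.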